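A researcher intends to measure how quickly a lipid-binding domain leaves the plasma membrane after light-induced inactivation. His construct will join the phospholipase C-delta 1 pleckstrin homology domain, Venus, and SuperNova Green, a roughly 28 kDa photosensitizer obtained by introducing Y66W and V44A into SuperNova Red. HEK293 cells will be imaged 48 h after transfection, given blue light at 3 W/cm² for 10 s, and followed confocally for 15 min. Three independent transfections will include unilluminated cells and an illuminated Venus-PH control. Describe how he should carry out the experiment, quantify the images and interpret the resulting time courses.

I first wonder whether the tag could cluster the fusion and disturb it before illumination. SuperNova was engineered as a monomer from dimeric KillerRed, and these two substitutions affect the chromophore and its surroundings, so they are unlikely to restore the dimer interface. Association would have to be strong enough to produce aggregates or altered membrane binding, which baseline comparison with Venus-PH would reveal. I don't expect it.

Could bleaching imitate departure? The pulse may dim Venus, but bleaching lowers membrane and cytosolic signals together, whereas release raises the cytosolic share. A ratio largely separates them. Imaging Venus with weak 514 nm light should also barely activate SuperNova Green, and unilluminated cells check that.

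I would have him choose moderately expressing cells with clear rims, record an equatorial baseline, and illuminate whole cells at about 440 nm for the 10 seconds. He should image immediately, every second or two initially, then every 30 seconds to 15 minutes. For each cell, he should divide background-subtracted membrane intensity by cytosolic intensity, excluding the nucleus, normalize to baseline, and extract the half-time and plateau, summarizing by transfection.

I expect the illuminated fusion's ratio to fall promptly as its cytosol brightens, while both controls stay nearly flat. That would indicate SuperNova Green-dependent loss of membrane binding. Because this domain normally exchanges within seconds, much of the shift may occur during the pulse, in which case he should report an upper bound on the half-time. Any slower decline gives an apparent redistribution rate rather than an intrinsic dissociation constant.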